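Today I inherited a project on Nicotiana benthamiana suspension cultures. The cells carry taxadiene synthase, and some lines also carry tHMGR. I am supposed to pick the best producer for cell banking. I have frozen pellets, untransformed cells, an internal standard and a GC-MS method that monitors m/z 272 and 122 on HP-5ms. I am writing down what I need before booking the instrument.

Ordinarily I would rank the lines by normalized peak area, but that could select for tHMGR activity instead of taxadiene. In this species' leaves, tHMGR raises a native compound with ions at 272, 257, 122 and 107, eluting about 0.1 minute before taxadiene. I don't know whether suspension cells make it, so I need to check.

My most important missing sample is tHMGR expressed in cells lacking the synthase. Untransformed cells won't do, since they lack the trigger. I will make that control and an empty-vector one.

I will run everything in full scan, m/z 30–300, and overlay 218, 203, 175 and 147 on the usual traces. If those ions crest early and match the tHMGR-only extract, I have two compounds. I will then mix that extract with a synthase-only one and adjust the oven or column until they resolve.

I will rank lines only on the synthase-dependent peak matching reference taxadiene. Any line with a merged peak stays unranked, because I cannot assume a constant background to subtract.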